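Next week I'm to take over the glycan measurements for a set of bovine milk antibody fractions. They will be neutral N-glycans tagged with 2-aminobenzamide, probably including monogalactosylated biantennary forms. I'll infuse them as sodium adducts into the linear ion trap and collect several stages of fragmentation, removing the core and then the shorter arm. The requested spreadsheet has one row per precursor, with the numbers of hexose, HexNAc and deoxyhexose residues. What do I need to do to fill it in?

I need to turn each precursor into the correct neutral mass first, since every count follows from it. Isotope peaks spaced by 1 indicate a single charge, and a spacing of 0.5 indicates two. With z sodium ions supplying the charge, M = z × (m/z) − z × 22.99.

Does my fragmentation sequence matter? Taking the 3-arm off last can change the relative heights of the 60, 90 and 120 Da losses, which matters when those heights are used to tell a 1→6 arm from a 1→3 arm. My spreadsheet asks for residue counts. Those come from peak positions, and both arm isomers have the same composition, so I can keep the acquisition as planned.

Once I have M, I'll work through these steps.

1. I'll subtract 120.07 for the tag and 18.01 for water, leaving the sum of the residue masses.
2. I'll fit that sum to 162.05h + 203.08n + 146.06d, where h, n and d are whole numbers of hexose, HexNAc and deoxyhexose, within the trap's mass tolerance.
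3. I'll follow the glycosidic fragments to support the fit. Singly charged ions step down by about 162, 203 or 146, and ions that stay doubly charged step down by half as much. The reducing-end GlcNAc takes the tag with it when it leaves.
4. I'll record the observed m/z, charge, composition and mass error.

To get the arithmetic straight, suppose I see a doubly sodiated ion at m/z 895.3. Its neutral mass would be about 1744.6, leaving about 1606.5 for the residues. Four hexoses, four HexNAc residues and one deoxyhexose add up to about 1606.6, so that row would read 4, 4 and 1.

I'll run each fraction by the planned route, do this calculation for each precursor and send off the compositions.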